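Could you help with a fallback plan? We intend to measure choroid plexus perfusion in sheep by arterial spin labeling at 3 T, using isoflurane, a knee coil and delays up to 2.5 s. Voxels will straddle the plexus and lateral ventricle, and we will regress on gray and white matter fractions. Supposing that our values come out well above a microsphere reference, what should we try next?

I would start with the fact that your regression allows only two origins for the signal. Least squares cannot set aside a contribution that has no term, so it stretches the available terms to cover it. NMR of fats offers an example: allowing one decay shape per crystal form can report crystals that are absent, probably because one term soaks up what another cannot describe.

Your voxels also contain cerebrospinal fluid (CSF), where labeled water can arrive and linger. The plexus, classed as gray matter, would be credited with it and look better perfused than it is. In people, the excess is roughly 30% there and 10% in cortex at ordinary delays. For sheep this is a suspicion, and you should not borrow those numbers as corrections.

Add the CSF fraction as a third column, preferably from the outset, and solve over about 5×5 voxels at each delay. Compare this with the two-column result. If I am right, estimates should fall chiefly beside the ventricles and sulci. Keep the new coefficient as a nuisance term, since it picks up arterial signal and cannot tell you how fast water passes from blood into CSF.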